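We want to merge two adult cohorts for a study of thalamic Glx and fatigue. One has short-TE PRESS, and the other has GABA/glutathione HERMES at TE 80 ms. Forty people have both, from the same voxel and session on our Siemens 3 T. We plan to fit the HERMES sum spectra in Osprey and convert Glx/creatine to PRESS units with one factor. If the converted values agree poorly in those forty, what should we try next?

Best answer: The natural suspicion is that Glx changed between scans, but a shared session makes that an unlikely explanation.

Your plan assumes that two methods differ only in their units. A conversion works if both agree on who is high and who is low. If either responds to something else that varies from person to person, a more elaborate curve won't recover the order.

With sum-spectrum Glx, that something can be linewidth, possibly because the weakened signal is hard to separate from its neighbours. Merging would then blur any relation with fatigue, or create one if tired participants give poorer spectra.

Although the sum takes in every transient and involves no subtraction, its Glx in adults can be more variable than that from the GABA difference spectrum. Neither reliably preserves the PRESS ranking, so don't count on a new factor or tissue correction to rescue the merge.

Experience varies between labs, so test both in your forty. Calculate each measure's coefficient of variation and linewidth correlation, then its consistency intraclass correlation with PRESS and a Spearman correlation controlling for linewidth. Regress the paired percentage difference on the pair mean to look for proportional bias. Substitution needs consistency above about 0.75. Keep the cohorts unpooled, with PRESS as the primary analysis and the HERMES cohort as exploratory, using the difference spectrum and adjusting for linewidth.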